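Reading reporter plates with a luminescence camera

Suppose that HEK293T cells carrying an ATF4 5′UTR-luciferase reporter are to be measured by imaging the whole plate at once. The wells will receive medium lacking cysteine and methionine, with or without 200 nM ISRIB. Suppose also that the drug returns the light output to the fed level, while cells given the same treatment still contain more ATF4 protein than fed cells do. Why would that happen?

This disagreement is a known behavior of the assay, and collecting the light with a camera does not remove it. In HEK293T cells deprived of cysteine and methionine, 200 nM ISRIB abolishes reporter induction at 7 hours but only partly lowers endogenous ATF4 at 5 hours. Under ER stress, it blocks both.

The reason has not been found. Starvation induces the reporter weakly, and one untested idea is that a residual response disappears within that narrow range. Inhibition might instead differ between sampling times, or between reporter cells and ordinary cells.

Base any statement about ATF4 protein on a Western blot of the cells you care about, harvested at the time you care about. Run fed, starved and tunicamycin-treated (2 µg/ml) cultures, each with and without ISRIB. A blocked tunicamycin response shows that the drug is active even if a starvation band persists. Blotting reveals the remaining protein, although it has not been shown to outperform the reporter in matched samples. If the band stays above the fed level, do not describe the block as complete.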